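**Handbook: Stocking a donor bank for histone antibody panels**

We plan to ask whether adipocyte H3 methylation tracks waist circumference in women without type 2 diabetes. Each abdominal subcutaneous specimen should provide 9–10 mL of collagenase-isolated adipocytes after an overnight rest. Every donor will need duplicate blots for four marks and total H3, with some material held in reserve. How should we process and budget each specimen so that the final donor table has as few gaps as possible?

Filling the table depends on getting enough from each specimen, so extract whole adipocytes in acid. The customary route of pelleting nuclei through sucrose/NP-40 gives yields that vary between specimens. Direct extraction provides two to three times as much protein and retains essentially all H3 and about 70% or more of H2B.

1. Wash the cells and drain the medium, so that it does not dilute the acid.
2. Add 0.33 M (0.66 N) sulfuric acid and immediately give five Dounce strokes. Histones dissolve in acid, while most nonbasic proteins precipitate. One packed-cell volume is a starting guess, which step 8 checks.
3. Spin at 250 × g for 10 minutes to float the oil, and remove it.
4. Resuspend the pellet in the aqueous layer and move both to a clean tube. Extraction is unfinished, so discarding either risks losing histones.
5. Rotate slowly for 2 hours at 4°C to extract, then spin at 100,000 × g for 60 minutes at 4°C. Keep the supernatant, which holds the histones.
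6. Add trichloroacetic acid to 25% final and leave on ice overnight to precipitate the protein.
7. Repeat the high-speed spin and wash the pellet four times with ice-cold acetone to clear residual acid.
8. When first setting the acid volume, immunoblot whole cells and extract for H3 and H2B. Load equal cell equivalents, because equal protein would show enrichment instead of recovery.
9. Normalize each methyl mark to total H3. Staining puts histones at roughly two-thirds of the extract, but other proteins share their bands, so that figure can overstate purity.

Budget on roughly 100 µg of protein per donor. Aliquot what the duplicate panel needs first, and freeze the remainder as the reserve.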